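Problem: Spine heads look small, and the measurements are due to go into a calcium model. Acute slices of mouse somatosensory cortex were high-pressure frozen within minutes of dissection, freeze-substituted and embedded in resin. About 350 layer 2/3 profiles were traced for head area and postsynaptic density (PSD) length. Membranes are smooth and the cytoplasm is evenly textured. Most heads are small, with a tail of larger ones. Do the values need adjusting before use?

Use the head and PSD measurements as they stand, with no shrinkage multiplier.

Adjustment becomes necessary when slices are immersed in aldehydes and conventionally dehydrated. Heads can then lose nearly half their volume while PSDs keep their size, so each structure needs its own calibration. The provisional factors for that preparation are 1.22 for head diameter, 1.81 for head volume and 1 for PSDs. Results differ among labs, so check them against frozen tissue if you ever adopt such a protocol.

Your slices were frozen fresh and freeze-substituted, which makes them the very reference those factors are meant to reproduce. Enlarging these heads would add about 80% to their volume and wrongly dilute the simulated calcium. Many small profiles with a tail of large ones is normal, both because spine sizes are skewed and because most sections miss a head's widest point.

Confirm the pixel size, account for sectioning geometry as usual, and build the model. Describe the dimensions as near-native, since slicing itself can cause some swelling.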